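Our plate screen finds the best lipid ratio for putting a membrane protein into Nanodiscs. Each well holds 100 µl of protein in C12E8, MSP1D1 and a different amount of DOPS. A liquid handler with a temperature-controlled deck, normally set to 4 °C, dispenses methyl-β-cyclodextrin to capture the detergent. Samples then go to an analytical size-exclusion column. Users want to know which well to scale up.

1. Set the deck to 30 °C and prewarm the sealed plate for 5 minutes. This matters most. Although DOPS is fluid at 4 °C, cold assembly gives fewer, less uniform discs, so even a good ratio can look poor. Lipid exchange probably needs warmth to keep pace with detergent capture.
2. Dispense one mole of cyclodextrin per mole of detergent in one portion and mix immediately. Count the detergent in each well's lipid stock, and avoid excess cyclodextrin, which can strip lipid.
3. Hold at 30 °C for 10 minutes, because yield levels off by about then. A long, cooler wait is no substitute.
4. Chill, spin at 100,000 × g for 20 minutes at 4 °C, and run the column cold without detergent. Cooling is safe once discs have formed.
5. Rank wells by peak height and width at 280 nm, confirming that protein and scaffold coelute ahead of empty discs.
6. Check the chosen sample's activity and compare a cooler aliquot, since the temperature evidence comes from empty discs.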